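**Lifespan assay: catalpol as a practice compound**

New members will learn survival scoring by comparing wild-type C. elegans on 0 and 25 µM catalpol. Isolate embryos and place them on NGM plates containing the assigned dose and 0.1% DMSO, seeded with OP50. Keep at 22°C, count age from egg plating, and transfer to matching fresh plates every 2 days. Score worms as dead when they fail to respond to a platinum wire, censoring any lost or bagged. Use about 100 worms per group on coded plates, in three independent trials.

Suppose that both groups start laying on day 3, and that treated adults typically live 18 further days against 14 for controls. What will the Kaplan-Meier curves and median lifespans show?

A Kaplan-Meier curve estimates the fraction of worms still alive at each age. It steps down at each recorded death, while lost or bagged worms count as being at risk until they are censored. The median lifespan is the age at which the curve reaches 50% survival. Because the clock here starts at egg plating, each lifespan is the sum of development time and adult life.

Dosing from the egg means that a compound which slowed larval growth could shift the curve to the right without extending adult life. To explain this gap, however, catalpol would have to delay adulthood by about four days, more than doubling development time. Both groups start laying on day 3, so development contributes equally to both totals, and the difference arises in adulthood.

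Both curves will therefore stay near 100% through early adulthood and then fall, with the catalpol curve falling later and lying to the right of the control curve. **The medians will be about 17 days for controls (3 + 14) and 21 days for treated worms (3 + 18).** This four-day gain is about 24% of lifespan counted from the egg, or about 29% of adult lifespan.

With around 100 worms per group and ordinary losses to censoring, a log-rank test should readily detect a shift of this size. Plot each of the three trials separately, expecting the exact medians to vary a little while the treated worms consistently live longer.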